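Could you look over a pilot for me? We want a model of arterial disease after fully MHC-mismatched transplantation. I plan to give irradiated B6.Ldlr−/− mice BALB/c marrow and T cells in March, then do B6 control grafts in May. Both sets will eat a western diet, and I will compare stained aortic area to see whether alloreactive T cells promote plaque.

A quick comparison risks making harmful T cells look protective. With MHC-matched BALB/b donors, T cells enlarge plaques, yet the grafts sometimes yield less plaque than B6 grafts run separately. Labs report differing outcomes, and your pairing is different, so look for this in your pilot.

Transplant both donors' marrow, each with and without its own T cells, and measure plaque, cholesterol and chimerism. Blame alloreactivity only if T cells add more plaque over marrow alone with BALB/c than with B6. Replace the March and May runs with one four-group cohort.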